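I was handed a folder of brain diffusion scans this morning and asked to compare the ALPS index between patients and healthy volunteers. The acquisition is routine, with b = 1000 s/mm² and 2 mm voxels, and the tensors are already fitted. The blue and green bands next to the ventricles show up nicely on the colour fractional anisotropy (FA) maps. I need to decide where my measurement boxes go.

If I simply trust the colours, I could report fibre architecture as disease. Minority left–right fibres inflate Dxx, and hence ALPS, while colour and FA look fine, and my groups may be affected unequally.

I'll black out voxels whose middle-to-smallest eigenvalue ratio exceeds 1.8, first checking that empirical cutoff against known crossings. Then, blinded, I'll place boxes wholly within the surviving blue and green. I'll also report independent ordinary placements, because masking lowers the index partly by construction and may remove real signal.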